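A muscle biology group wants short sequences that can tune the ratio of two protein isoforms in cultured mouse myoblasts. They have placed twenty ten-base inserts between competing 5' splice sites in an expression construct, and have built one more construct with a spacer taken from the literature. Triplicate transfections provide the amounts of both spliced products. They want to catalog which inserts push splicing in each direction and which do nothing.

Every insert in such data, including the control, is a sequence that splicing factors may bind. Write distal use as D = distal / (distal + proximal). Approximately, D = B + a + e, where B is the construct's baseline, a is the insert's effect and e is measurement noise.

Subtracting the spacer from a candidate leaves a(candidate) − a(spacer), plus noise. Replication shrinks the noise but never removes a(spacer).

That term can easily be nonzero. Intronic motifs are five to seven bases long and number in the hundreds, and a spacer screened only for exonic elements may contain one. Between competing sites, conserved intronic elements tend to suppress the intron-proximal site, making a(spacer) positive. Equally strong suppressors then score zero, and inert inserts look like enhancers.

The remedy is to remove predictable control effects and average over the rest.

1. Screen controls and their cloning junctions against exonic enhancers, exonic silencers and every member of each conserved intronic motif family.
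2. Without a catalog, use mammalian alignments to count five- to seven-base words in the 400 intronic bases on each side of internal exons. Flag those conserved more often than other words of equal length, using chi-squared with Bonferroni-corrected p below 0.001.
3. Because screening misses some activity, measure six to nine unrelated, length-matched controls in triplicate.
4. Compare their D values. Reclassify, and report, any control that both matches a motif and shifts as predicted. Keep unexplained outliers visible.
5. Estimate B from the remaining controls' average. Compare candidates by t test at p below 0.01, judging effects against the spread among control sequences.
6. Repeat against the most suppressive remaining control to identify robust calls.

The expected direction rests on limited evidence from human cells, so let the panel reveal the spacer's bias in myoblasts. Until then, an insert that equals the spacer has unresolved activity.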